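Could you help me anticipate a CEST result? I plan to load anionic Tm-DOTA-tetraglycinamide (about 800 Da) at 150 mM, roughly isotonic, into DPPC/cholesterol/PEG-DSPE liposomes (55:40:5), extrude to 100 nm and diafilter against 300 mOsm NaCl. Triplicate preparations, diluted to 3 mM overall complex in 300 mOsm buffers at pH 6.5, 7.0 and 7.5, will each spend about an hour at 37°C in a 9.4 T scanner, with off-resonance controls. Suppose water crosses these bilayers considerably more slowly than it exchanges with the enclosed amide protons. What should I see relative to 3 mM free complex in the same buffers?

Only about 2% of the water (3 mM/150 mM) is inside the liposomes. The amides saturate that small pool, but saturation must cross the bilayer to reach bulk water, and you have made that the slow step. Leakage could restore a free-complex signal, but a charged 800 Da chelate should barely escape cholesterol-rich DPPC in an hour at 37°C, given isotonic buffers and near-neutral pH. Even if internal pH follows the buffer, faster amide exchange gains little against the membrane bottleneck.

Expect the amide peak near the same offset, roughly −50 ppm, but substantially weaker than for free complex and with a much flatter response from pH 6.5 to 7.5.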